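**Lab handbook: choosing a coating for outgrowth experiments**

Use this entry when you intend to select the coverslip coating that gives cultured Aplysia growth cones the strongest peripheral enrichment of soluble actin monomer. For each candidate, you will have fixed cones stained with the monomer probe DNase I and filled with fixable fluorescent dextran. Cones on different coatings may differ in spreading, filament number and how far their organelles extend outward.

1. **Divide DNase I by dextran in each region.** This corrects for thickness. Score enrichment as the peripheral ratio over the central ratio.
2. **For every coating, extract a living sister culture before fixing it.** Use 1% Triton X-100 in filament-stabilizing buffer of roughly 1000 mOsm for 3–5 minutes. In cultured Aplysia cones, this clears most peripheral staining and leaves proportionally more centrally. Your score includes that remainder, so coatings that alter it could change rank without changing soluble monomer.
3. **Calculate the fraction remaining by region.** Match staining and imaging, subtract background, and divide the extracted mean by the fixed-first mean. A whole-cone average would conceal the imbalance.
4. **Investigate sizable, unequal fractions before correcting scores.** Report them, extract for longer and compare the remainder with a detergent-resistant mitochondrial marker. Never subtract a signal that is still falling, as it might be monomer washing out.
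5. **Accept the scores when each coating's fractions are small or equal between regions.** The remainder then barely affects the ranking, so choose the top coating.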